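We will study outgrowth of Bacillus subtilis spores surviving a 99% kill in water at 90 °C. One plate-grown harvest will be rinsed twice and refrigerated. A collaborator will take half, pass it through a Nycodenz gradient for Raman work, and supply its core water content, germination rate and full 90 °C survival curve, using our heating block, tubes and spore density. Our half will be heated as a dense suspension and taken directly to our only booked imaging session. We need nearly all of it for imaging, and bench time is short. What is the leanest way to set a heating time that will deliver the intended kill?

A 99% kill is a two-log reduction, and the time needed depends on both the shoulder and the slope of the survival curve. A full curve captures both. The shared harvest removes variation between sporulation batches, while the shared block, tubes and spore density should reproduce the warm-up lag at the same fill volume.

The remaining difference is the gradient. Nycodenz is nonionic and can be washed away, so direct chemical damage is unlikely. However, the gradient also selects by buoyant density, which is related to core hydration and hence to wet heat resistance. Together with its washes, it removes germinated spores, mother cell debris and residual medium. A plate harvest rinsed only twice retains some of these.

In a dense suspension, that material becomes part of the heating medium. Debris and divalent cations may protect spores, clumps may produce a tail in colony counts, and residual nutrients may trigger some germination during storage or warming. The net direction is uncertain, but modest differences matter: with log-linear killing, a decimal reduction time 30% longer leaves about 3% alive instead of 1%. Core water content and germination rate cannot supply a correction, because both describe only the purified half.

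Colony counts from the imaging day would arrive too late to rescue the session, and purifying the imaging half would cost spores and bench time. The collaborator, however, is already equipped to measure a curve, and dilution plating needs little material. Only the source of that sample has to change.

Ask the collaborator to reserve an aliquot of their half before the gradient and run the survival curve on that, stored like the imaging half and heated under the agreed conditions close to the session date. Use the time at which this curve reaches 1% survival. A shift caused by purification is a plausible, unproven risk, but avoiding it costs no imaging material.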